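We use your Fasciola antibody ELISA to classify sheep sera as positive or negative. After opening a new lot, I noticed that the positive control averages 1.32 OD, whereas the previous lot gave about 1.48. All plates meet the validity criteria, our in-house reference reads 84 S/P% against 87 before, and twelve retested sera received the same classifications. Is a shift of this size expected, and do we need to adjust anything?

Yes, a shift of that size is ordinary variation between lots, and you don't need to adjust anything. The positive control has dropped by about 11%, but raw OD moves with plate coating, conjugate activity and room temperature. Expressing results as S/P% cancels most of that, which is why your in-house reference has moved by only three points. That is within the usual variation between ELISA runs, and with valid plates and twelve unchanged classifications, you have good grounds to accept the lot.

Carry on with the cut-off and incubation times in the insert, and don't apply a correction factor. Record both lot numbers, the changeover date and your comparison results as the acceptance record. If you keep a control chart, mark the change and keep the existing S/P% limits for your reference. If you also chart the raw OD of the positive control, reset its mean after about 20 runs so that it doesn't keep triggering warnings.

For future changeovers, it helps to have frozen single-use aliquots of a weak positive serum, since samples near the cut-off are the ones that a small shift could reclassify. I would only look further if plates began failing the validity criteria, or if your reference drifted steadily or fell outside its usual limits.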